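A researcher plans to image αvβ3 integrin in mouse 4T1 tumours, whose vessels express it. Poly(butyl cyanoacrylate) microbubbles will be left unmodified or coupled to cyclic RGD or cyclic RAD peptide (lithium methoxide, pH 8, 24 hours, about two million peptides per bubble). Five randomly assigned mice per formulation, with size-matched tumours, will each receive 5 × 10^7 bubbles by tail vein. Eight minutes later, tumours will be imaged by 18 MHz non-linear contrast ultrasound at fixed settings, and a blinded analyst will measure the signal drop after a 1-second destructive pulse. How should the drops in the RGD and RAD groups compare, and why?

The destructive pulse removes bubbles in the imaging plane, after which circulating bubbles flow back within seconds while bound ones are not quickly replaced. At eight minutes, much of the free population should have cleared, so the sustained drop mainly measures retention. Micron-sized bubbles stay inside vessels, where cyclic RGD can bind endothelial αvβ3. Replacing glycine with alanine greatly weakens that binding.

Coupling could also change echo strength or delivery. Lithium methoxide in water becomes methanol and hydroxide, and a day at pH 8 may hydrolyse some shell esters, add negative charge and destroy fragile bubbles. The peptide coat could also alter protein adsorption and clearance. These effects could matter in a comparison with unmodified bubbles, but RGD and RAD bubbles share the same base exposure, handling, loading and injected number. Their peptides have the same charge and differ by one methyl group. To imitate or hide strong targeting, that group would have to change brightness or circulation substantially, which is implausible.

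Attachment might instead inactivate the ligand. However, aminolysis of shell esters uses a free amine, normally on a lysine outside the binding motif, while the essential arginine remains protonated and unreactive at pH 8. Two million peptides on a bubble roughly 2 to 3 µm across amounts to roughly 100,000 per square micrometre, so even a small accessible fraction should support multivalent adhesion.

The RGD group should therefore show a clearly larger signal drop than the RAD group, because more bubbles are held on αvβ3-bearing tumour vessels when the pulse arrives. RAD should give a small, non-zero drop from non-specific retention and residual circulating bubbles, probably close to that of unmodified bubbles. The excess of RGD over RAD can reasonably be read as integrin-mediated binding.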